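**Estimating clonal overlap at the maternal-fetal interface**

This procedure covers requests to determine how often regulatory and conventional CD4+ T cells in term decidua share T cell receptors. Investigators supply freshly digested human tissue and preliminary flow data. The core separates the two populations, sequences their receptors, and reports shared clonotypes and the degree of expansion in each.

The customary sort compares CD25-high CD127-low cells with CD25-negative CD127-positive PD-1-negative cells. In decidua, this drops CD127-expressing Tregs and many expanded effectors, so their clones may never enter the overlap calculation.

1. Define Tregs as live CD4+ T cells that are CD25-high CD26-low. Low CD26 identifies them without sacrificing those bearing CD127.
2. Accept CD25-low/intermediate cells as conventional at any PD-1 level. Expression profiles suggest that PD-1-high FOXP3-negative cells belong here.
3. Leave space between the gates, because cross-contamination mimics clonal sharing.
4. Verify boundaries on fixed spare aliquots from several donors, as this scheme has not performed consistently across labs. Count gated FOXP3+ Helios+ cells, dividing by all gated cells for purity and by all FOXP3+ Helios+ CD4+ cells for recovery. Score the CD127 gate likewise to confirm a gain.
5. Restain both products and report purity beside overlap, since a fifth or so of the Treg fraction may lack the two-marker phenotype.
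6. Sort accompanying blood on CD25/CD127, which remains suitable there.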